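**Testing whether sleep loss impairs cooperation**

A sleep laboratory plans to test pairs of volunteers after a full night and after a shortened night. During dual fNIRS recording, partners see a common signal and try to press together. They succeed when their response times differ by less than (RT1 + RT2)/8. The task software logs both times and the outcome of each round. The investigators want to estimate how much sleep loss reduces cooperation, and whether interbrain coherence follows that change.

Most investigators would begin by comparing win rates between nights. Yet two people who just react as quickly as possible produce similar times and can win most rounds without coordinating. Because sleep loss makes reactions more variable, a fall in wins could reflect poorer vigilance alone. Merely omitting speed from the instructions leaves this route open, so change the game before collecting data.

Time each response in seconds from signal onset. Convert any RT under 1.6 s to A = (exp(RT) − 1)/2.5, and let A = RT for the rest. Count a success when |RT1 − RT2| < (A1 + A2)/8. Only the margin uses converted values, because converting the gap would undo the penalty. The margin drops from 75 to 35 ms for responses at 0.3 s, and from 250 to 172 ms at 1 s, with no noticeable step at the breakpoint.

Ask participants to press at the same moment and to consider their pace before each round. Tell them that fast responding makes the task harder, but disclose neither the equation nor the breakpoint. Provide a 5 s planning period and a 6 s timeout, and penalize early and absent presses.

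This weakens the shortcut without eliminating it. Support is limited and results across laboratories are mixed, so pilot the game with some pairs racing and others coordinating. If racing does equally well, tighten the fast margins, keeping the curve nearly continuous.

Counterbalance the order of nights, since performance changes over time. Examine response time distributions and raw gaps, because waiting widens the margin even when timing is no better. Rescore pairings of people who never played together, and confirm that real partners beat them.

Finally, subtract those artificial pairs' coherence from that of real pairs. Longer trials shift the task frequency, so select the band from the spectrum averaged across all conditions. The penalty itself has not been shown to increase coherence.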